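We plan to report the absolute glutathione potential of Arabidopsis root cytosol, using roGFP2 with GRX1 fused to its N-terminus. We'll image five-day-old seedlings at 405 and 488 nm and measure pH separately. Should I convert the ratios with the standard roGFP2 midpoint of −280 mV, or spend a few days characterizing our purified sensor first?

Spend a moment on where that constant comes from: it describes a close relative of the thing you are using. A conversion factor keeps the properties of whatever it was established on, and passes them silently into every result. In baked food, for instance, an egg allergen assay can recover a smaller share of trace amounts than of large ones, for unknown reasons. A correction taken from a concentrated reference then understates traces, however well replicates agree.

Your reference is unfused roGFP2. Although glutaredoxin is a catalyst, attaching it makes a different protein, and your roots would appear about 10 mV too oxidizing.

So characterize your sensor. The fusion's midpoint is near −290 mV, against −278 mV for the free protein, though the evidence is limited and the mechanism unproven. Equilibrate both side by side in degassed reduced/oxidized DTT mixtures at pH 7.0 for 2–3 hours, and fit each midpoint. Convert the root data with the fusion's value, and report it with the pH used.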